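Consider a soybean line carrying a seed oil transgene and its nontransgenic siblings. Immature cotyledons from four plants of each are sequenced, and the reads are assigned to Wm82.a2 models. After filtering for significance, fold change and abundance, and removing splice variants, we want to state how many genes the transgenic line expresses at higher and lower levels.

If a fraction f of reads comes from rRNA, there are f/(1−f) such reads per remaining read. Dozens of Wm82.a2 models are really ribosomal DNA, each collecting a roughly fixed share, s. Its mRNA-normalized signal is therefore proportional to s × f/(1−f). Between groups, s cancels, leaving every such model with about the same fold change, [f₁/(1−f₁)]/[f₂/(1−f₂)]. One difference, possibly from extraction, can thus pass the filters dozens of times. So flag transcripts matching nuclear or organellar rRNA at about 90% identity over 100 bases, renormalize and retest without them, and report each direction both ways.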